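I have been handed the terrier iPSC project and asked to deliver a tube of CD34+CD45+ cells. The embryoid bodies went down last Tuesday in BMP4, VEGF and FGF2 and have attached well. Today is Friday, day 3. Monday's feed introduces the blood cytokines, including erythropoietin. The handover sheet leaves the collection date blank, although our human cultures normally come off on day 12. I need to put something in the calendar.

I should book Tuesday, day 7, and hold Monday and Wednesday too. Dog double-positives emerge with the first round cells, around the cytokine change, and may be gone by Thursday. If I waited until day 12, I would see fuller wells but collect increasingly erythroid cells. That schedule has little evidence behind it across lines, so I will stain a spare well daily from Sunday to Thursday and track viable count times double-positive fraction. I will sort while the population is present, even if the supernatant looks sparse, and use more wells if necessary.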